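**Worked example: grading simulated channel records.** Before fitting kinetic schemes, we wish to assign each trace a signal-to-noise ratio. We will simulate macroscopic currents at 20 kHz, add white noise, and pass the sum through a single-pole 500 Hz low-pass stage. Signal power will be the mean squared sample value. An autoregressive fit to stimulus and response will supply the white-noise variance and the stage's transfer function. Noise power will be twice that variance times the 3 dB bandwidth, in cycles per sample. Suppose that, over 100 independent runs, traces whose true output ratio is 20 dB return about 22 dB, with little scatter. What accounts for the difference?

The detail to notice is the use of the 3 dB bandwidth for a single-pole stage. Multiplying by that bandwidth treats the filter as passing everything below 500 Hz and nothing above it. For a steep filter this is a good approximation, but a single pole rolls off at only 6 dB per octave, and about half of its output noise lies above the cutoff.

To see whether this is enough to matter, we integrate the power response, 1/[1 + (f/fc)²], over positive frequencies. The equivalent noise bandwidth is (π/2)fc, or about 785 Hz. Because the cutoff is far below the 10 kHz Nyquist frequency, the sampled filter gives nearly the same value.

For white-noise variance σ², our recipe gives a noise power of 2σ² × 500/20,000 = 0.050σ². The actual output noise power is about 2σ² × 785/20,000 = 0.0785σ². We have underestimated the noise by a factor of 1.57, which raises the ratio by 10 log₁₀(1.57) = 1.96 dB.

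The mean squared sample value also includes the noise, but at a true power ratio of 100 this adds only 1%, or 0.04 dB. The predicted reading is thus 20 + 1.96 + 0.04 = 22.0 dB, as observed. The small scatter is expected, because every run carries the same bandwidth error, and averaging more runs cannot remove it.

The remedy is to use the transfer function that the autoregressive fit already supplies. We calculate noise power as σ² times the integral of |H(f)|² from −0.5 to +0.5 cycles per sample, or equivalently σ² times the sum of the squared impulse response. Subtracting this from the mean squared value gives the signal power, and the traces will then return about 20 dB.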